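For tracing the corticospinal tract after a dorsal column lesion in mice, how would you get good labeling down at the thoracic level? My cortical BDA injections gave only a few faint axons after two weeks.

I'd switch to an AAV expressing GFP or tdTomato, which usually labels far more thoracic corticospinal axons than BDA. Try AAV1 or AAV8 with a synapsin or CAG promoter at roughly 10^12 to 10^13 genome copies per mL, and allow three to four weeks. AAV1 can cross synapses, which matters mainly if it carries Cre.

These are the likely problems with your BDA run:

1. The injections may have missed hindlimb cortex, since forelimb axons mostly end in the cervical cord. Use four sites about 0.3 to 1.3 mm behind bregma, 1.0 to 1.5 mm lateral and 0.6 to 0.7 mm deep.

2. Too little tracer may have stayed in. Deliver 300 to 500 nL per site through a glass pipette at about 100 nL per minute, waiting three to five minutes before withdrawing. For BDA, use 10% lysine-fixable 10,000 MW and allow two to three weeks.

3. Detection may be weak. Use ABC with nickel DAB or tyramide amplification, with 0.3% Triton. Immunostain AAV reporters too.

To tell these apart, stain your existing cortex, medulla and cervical cord. Faint pyramids suggest delivery or detection, while strong cervical labeling that fades before the lesion suggests placement. Judge labeling above the lesion, because few axons below it is the expected result of cutting the dorsal tract.

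Pilot in two or three uninjured mice, and normalize experimental counts to labeled axons in the pyramid.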